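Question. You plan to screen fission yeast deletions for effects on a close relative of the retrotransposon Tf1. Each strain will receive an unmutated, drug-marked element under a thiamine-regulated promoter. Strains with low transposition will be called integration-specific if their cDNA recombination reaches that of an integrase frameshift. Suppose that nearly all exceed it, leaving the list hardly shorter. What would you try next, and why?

Model answer. The test uses the absence of a protein to represent the absence of one reaction. Because a molecule can serve several purposes, removing it tends to overstate how much that reaction matters. Antibody mapping suffers from a comparable error: a mutation that covers one site on HIV's envelope protein also blocks antibodies to its neighbour, inflating the response assigned to the first.

Here the frameshift forfeits anything integrase does besides integration, whereas the deletion strains still encode the protein. The high pass rate suggests that the reference is too low and earlier defects are slipping through.

Tf1 integrase is known to increase recombination without catalysis. Active-site mutants retain about 67% of wild type and a frameshift about 45%, so a host mutant equalling the frameshift lacks a third of the signal needed to call it integration-specific. To test the relative, I would build several active-site mutants and confirm stable protein, normal cDNA and no integration. I would assay them with the frameshift and candidates in liquid culture, then rescore against a threshold just beneath their mean, excluding strains with half the normal Gag or integrase, or less.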